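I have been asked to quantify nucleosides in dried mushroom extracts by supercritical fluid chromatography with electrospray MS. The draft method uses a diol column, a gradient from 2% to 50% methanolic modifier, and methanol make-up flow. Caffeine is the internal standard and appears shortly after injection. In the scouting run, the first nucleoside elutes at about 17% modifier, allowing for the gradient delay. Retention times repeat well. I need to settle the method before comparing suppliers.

My standard reaches the source in nearly pure CO2, well before any analyte. The spray can pulse there despite make-up flow, scattering areas while retention stays steady. Dividing by that area would put its noise into every nucleoside result.

The low start only serves caffeine, so I will begin at 13%, a few points below what the first nucleoside needs. Evidence for raising the start is preliminary and comes from one instrument, so I will inject spiked extract six times each at 13% and 2%. Then I will compare the relative standard deviations of caffeine's raw area, the nucleoside areas and their ratios. Scatter limited to early peaks would suggest pulsing, especially if their UV areas hold steady.

I also need the early nucleosides to stay resolved and caffeine to clear the solvent front. If caffeine merges with the front, or the ratios are noisier than the raw analyte areas, I will replace it with a labelled nucleoside that elutes among my targets.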